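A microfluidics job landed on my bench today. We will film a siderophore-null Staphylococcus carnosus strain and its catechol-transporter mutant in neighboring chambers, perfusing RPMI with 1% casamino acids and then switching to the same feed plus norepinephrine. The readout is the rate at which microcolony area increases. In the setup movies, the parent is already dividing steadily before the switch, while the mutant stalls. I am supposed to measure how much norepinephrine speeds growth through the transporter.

I must test the starting feed before filming any switches. I will perfuse washed cells of both strains with RPMI containing or lacking casamino acids, each with or without 20 µM FeCl₃. The hydrolysate can carry catechol-like compounds that deliver iron through this very transporter, so my pump may be supplying a ligand from the first frame. A simple before-and-after comparison would then understate the response, and I might blame the stalled mutant on loading damage.

If the supplement favors the parent and iron evens things out, I will confirm with a complemented strain. If iron leaves the gap open, I will look for another defect. The active compound is unidentified and its prevalence unknown, so our bottle needs its own test.

For the real movies, I will use plain RPMI, adding purified amino acids only if iron-replete growth requires them. In that feed, both strains should grow poorly until given excess iron, and norepinephrine should rescue only the parent. I will then subtract the rate without norepinephrine from the rate with it, checking that the gain falls in the mutant and recovers with complementation.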